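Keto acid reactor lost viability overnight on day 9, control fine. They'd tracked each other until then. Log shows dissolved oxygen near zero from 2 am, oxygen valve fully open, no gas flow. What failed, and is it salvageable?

The oxygen supply to that reactor most likely failed, and the cells died of hypoxia. The controller saw low oxygen and opened the valve, but nothing flowed. A faulty oxygen probe wouldn't explain the absent flow, and keto acid toxicity wouldn't either.

If the reactor has its own supply, check for an empty cylinder or closed regulator first. If it shares one with the healthy control, look at its own branch for a wet inlet filter, kinked or clamped tubing, a blocked exhaust filter or clogged sparger, then a failed valve or mass flow controller. Foam wetting the exhaust filter is a good candidate by day 9.

Shut off the gas and safely relieve any vessel pressure before disconnecting anything. Then disconnect upstream of the sterile inlet filter and command some flow. No gas there means the supply or flow controller has failed, while good flow points to the filters, sparger or downstream tubing.

Whether the culture survives depends on what's left. Restore aeration, using a backup line or the headspace if necessary, and sample now for viable count, pH, glucose and lactate. Hold the feeds until you've seen those, and check how much base went in overnight. As a rough guide, above 70% viability is worth another 24 hours, while below 50% I'd stop. In between, continue only if viable counts stabilise and oxygen demand returns, since apoptosis can keep viability falling for a day.

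Either way, the comparison ends at 2 am. Keep the earlier data, save cells and supernatant, and let the control finish as a reference. You'll need to repeat the pair for final titre or product quality. Before that run, replace the filters, check foam control, and set remote alarms for low oxygen and for an open valve with no flow.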